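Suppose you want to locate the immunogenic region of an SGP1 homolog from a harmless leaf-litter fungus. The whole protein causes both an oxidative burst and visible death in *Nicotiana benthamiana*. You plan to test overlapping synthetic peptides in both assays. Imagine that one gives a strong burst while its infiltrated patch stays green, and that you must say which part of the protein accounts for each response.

**1. Does death require additional residues?**

It may not. In this family, a segment that gives only a burst as a free peptide can kill visibly when fused to His-tagged maltose-binding protein, although some homologs do not.

**2. What should you test next?**

Infiltrate the peptide at 1, 10 and 50 µM. If nothing dies, test exactly those residues as that fusion at 1 µM beside identically purified carrier.

**3. What if only the fusion kills?**

Map death using fusions, and continue mapping the burst using peptides.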